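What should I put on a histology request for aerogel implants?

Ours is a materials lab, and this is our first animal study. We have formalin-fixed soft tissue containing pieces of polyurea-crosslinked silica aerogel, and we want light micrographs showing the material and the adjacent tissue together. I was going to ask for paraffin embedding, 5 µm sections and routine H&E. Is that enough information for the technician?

Best answer: Add "mount on egg albumin-coated glass." Your aerogel should survive embedding and cutting, but it readily falls off the usual adhesive slides (Superfrost, silane and poly-L-lysine) soon after staining starts. You would probably receive pictures of tissue surrounding a gap, easily misread as a dissolved implant. Albumin can keep the material there through H&E and coverslipping. This hasn't been widely tested, so have the technician confirm on one slide that the implant is present both before dewaxing and under the coverslip, and then stain the rest.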